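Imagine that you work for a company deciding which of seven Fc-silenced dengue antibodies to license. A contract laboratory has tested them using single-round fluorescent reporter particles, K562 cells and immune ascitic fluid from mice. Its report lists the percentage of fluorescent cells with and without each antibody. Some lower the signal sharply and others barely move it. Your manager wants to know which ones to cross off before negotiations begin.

That immune fluid came from mice. Your candidates apparently must compete with whichever antibodies drive uptake, and patients carry a different mixture, so today's loser could be a useful drug. Request a repeat with individual human sera from primary infections with another serotype, each at peak enhancement. Divide the signal with candidate by the signal with serum alone. Across epitopes, trust that ratio above neutralization or avidity. Because its track record is short, cross off a candidate only after it also fails to protect animals given those same human sera.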